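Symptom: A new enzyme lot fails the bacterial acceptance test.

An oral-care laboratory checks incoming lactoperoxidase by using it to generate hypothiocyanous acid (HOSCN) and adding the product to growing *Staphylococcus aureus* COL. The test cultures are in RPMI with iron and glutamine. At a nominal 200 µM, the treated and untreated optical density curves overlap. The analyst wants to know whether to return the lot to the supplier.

Rejecting the lot now could mean discarding good enzyme, because fully active HOSCN does little to COL growth in supplemented RPMI, even at 250 µM. In LB, expect about 135–250 µM to stall growth for one to two hours. Rich broth might seem more likely to quench the oxidant, but it gives the more sensitive test.

1. Generate a fresh batch and filter out the enzyme. Measure its bleaching of 2-nitro-5-thiobenzoate in a 1 cm cuvette. The molar concentration is ΔA412 × dilution factor / (2 × 14,150).
2. Grow three independent cultures in each of LB and supplemented RPMI to an OD540 of 0.5. Density must match because the cells detoxify HOSCN.
3. Split the cultures and give each portion either 250 µM from that one batch or an equal volume of buffer. Read OD for about four hours.
4. Base the diagnosis on this comparison. A delay in LB alone means that the product is active and points to the medium. If neither responds, investigate the stock and its preparation, including the enzyme.
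5. Set up future acceptance tests in LB. Titrate approximately 0, 95, 135, 175 and 250 µM at equal volumes, and adopt a dose that gives a clear pause followed by normal growth. About 175 µM is a likely choice.
6. Before describing the effect as nonlethal, compare viable counts before treatment and during the pause. Survivors can restore turbidity after partial killing.

It is not known whether RPMI consumes HOSCN or makes the cells more tolerant. The evidence is limited to COL at doses up to 250 µM, so repeat the titration if the indicator strain, density or medium changes. A test for a product based on hypochlorous acid needs its own medium comparison.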